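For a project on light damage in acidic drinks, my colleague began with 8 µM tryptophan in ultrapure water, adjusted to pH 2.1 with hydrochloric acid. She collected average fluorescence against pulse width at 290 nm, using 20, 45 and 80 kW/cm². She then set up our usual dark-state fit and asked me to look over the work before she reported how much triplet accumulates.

That fit is likely to understate the triplet. Unbuffered acidic tryptophan brightens about 0.5–10 µs into a pulse, apparently through light-driven protonation changes, and this masks the dimming caused by triplet build-up. She should repeat the measurement in 40 mM HEPES titrated to pH 2.1. Even so far from its normal buffering range, it makes the brightening negligible, evidently by restoring protonation equilibrium faster. A falling curve alone proves little, since some brightening can hide inside it. Before fitting, she should confirm at 80 kW/cm² that the shape settles across a 0–40 mM series.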